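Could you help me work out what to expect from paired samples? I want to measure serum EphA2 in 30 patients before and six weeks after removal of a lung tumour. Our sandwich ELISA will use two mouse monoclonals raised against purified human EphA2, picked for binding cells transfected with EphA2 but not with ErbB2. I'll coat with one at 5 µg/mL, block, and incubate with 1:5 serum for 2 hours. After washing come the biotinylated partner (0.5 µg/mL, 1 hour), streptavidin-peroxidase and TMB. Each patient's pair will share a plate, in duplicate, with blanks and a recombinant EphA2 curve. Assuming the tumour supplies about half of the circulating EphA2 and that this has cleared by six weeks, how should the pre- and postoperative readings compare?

Postoperative concentrations should be about half the preoperative values, with scatter between patients. Removing the tumour's share leaves the half supplied by other tissues, and sharing a plate keeps each comparison tight.

The ErbB2 screen doesn't exclude binding to other EphA receptors, which could add a steady background and shrink the fall. However, both monoclonals would have to recognise the same relative, and their extracellular regions are only roughly half identical to EphA2's, so substantial extra signal is unlikely.

Compare interpolated concentrations, since absorbance halves only after blank subtraction and within the linear range. Analyse the paired log ratios, expecting a geometric mean post/pre ratio near 0.5.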